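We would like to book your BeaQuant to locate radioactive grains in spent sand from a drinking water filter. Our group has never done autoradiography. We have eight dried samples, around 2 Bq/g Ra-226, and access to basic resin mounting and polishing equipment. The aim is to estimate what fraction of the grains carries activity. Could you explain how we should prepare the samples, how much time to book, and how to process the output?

Please plan on about ten days, with a three-day pilot followed by a week for the full set. At 2 Bq/g, expect only a few alpha counts per sectioned grain per day.

1. Split each sample representatively, without washing or crushing, because radium usually sits in fragile iron and manganese coatings.

2. Vacuum embed a single layer of grains in epoxy, spaced so that they do not touch. Make two or three mounts per sample, totaling at least 400 grains, which gives about ±5 percentage points at 95% confidence. Confirm holder dimensions with us before casting.

3. Grind wet to near the grain centers, collecting the slurry as contaminated waste. If possible, bond that face to glass and thin below about 100 µm, because air pockets in thicker mounts can mimic weakly active grains. Polish flat, clean and dry thoroughly, and leave any conductive coating to us.

4. Add three reference marks and photograph each whole face. Bring a clean sand mount as a blank, and send the activities ahead for radiation safety approval.

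5. Count for about 72 hours per loading, adjusting after the pilot.

6. Align the exported alpha map with the photograph in Fiji, outline the grains, and expand each outline by about 50 µm to capture rim counts. Check counts against time to reject false spots, which spectra cannot reliably identify. Real activity is steady, air pockets tend to rise for hours and plateau, and dust discharges fade. Many spots will be too faint for this check, so list those over pits as unresolved. Score the remaining grains as active above the 99th percentile for similarly sized blank grains, then divide by the total scored.

Report that fraction with its detection limit. Nearly every coated grain may prove active, so also report the share of counts from the hottest 10%.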